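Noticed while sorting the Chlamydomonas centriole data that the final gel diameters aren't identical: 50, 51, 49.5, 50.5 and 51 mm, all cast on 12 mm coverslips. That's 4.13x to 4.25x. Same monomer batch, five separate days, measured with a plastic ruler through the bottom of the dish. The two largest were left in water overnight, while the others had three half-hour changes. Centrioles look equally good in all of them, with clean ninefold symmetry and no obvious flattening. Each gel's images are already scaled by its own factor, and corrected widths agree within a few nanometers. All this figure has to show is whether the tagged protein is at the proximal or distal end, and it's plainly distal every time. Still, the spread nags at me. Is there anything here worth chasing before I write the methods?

No, there is nothing to chase. Your gels average 4.20x with a standard deviation of about 0.05, which is very good reproducibility across five days. The overnight soak may have added a little swelling, but a half-millimeter ruler error also shifts the factor by 0.04. You have already corrected each gel separately, the widths agree, and a 3% spread cannot turn proximal into distal.

For the methods, I would adapt these sentences:

- Gels were cast on 12 mm coverslips and expanded in water, either overnight or with three 30-minute changes.
- Expansion factors were calculated by dividing the final gel diameter, measured with a ruler, by the coverslip diameter (mean 4.20, SD 0.05, range 4.13 to 4.25, five gels prepared on separate days).
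- Images were scaled using the expansion factor of the corresponding gel.

In the legend, state that the scale bars show pre-expansion dimensions, how you identified the distal end, and how many centrioles you scored. Next time, photographing each gel on millimeter paper will give you an easier reading and a permanent record, but these data are ready to write up.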